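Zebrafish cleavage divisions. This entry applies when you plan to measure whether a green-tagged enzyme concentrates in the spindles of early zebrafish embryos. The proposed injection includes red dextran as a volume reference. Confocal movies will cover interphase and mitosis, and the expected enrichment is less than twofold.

A ratio image arises from two distributions, so it reports the enzyme faithfully only if the reference is even. In early C. elegans embryos, dextran accumulates in the spindle region after nuclear envelope breakdown and lowers apparent enrichment. Whether zebrafish share this behaviour is uncertain, but it could erase your signal.

1. Image your dextran with free GFP in a few embryos, because GFP shows how a passive protein spreads.
2. After breakdown, let GFP's spindle-to-cytoplasm ratio level off, since leftover nuclear signal would mislead you. Then compare both ratios.
3. Keep dextran if they agree near one. Reject it if clearly higher or lower, because division would understate or inflate enrichment, respectively. If both are equally elevated, investigate optics and accessible volume.
4. If dextran fails, try polyethylene glycol first, since one such tracer avoids accumulation in worms. Require the same test.
5. Without a passing tracer, correct background and bleaching, divide spindle intensity by the cell's intensity before nuclear growth, and separately compare the enzyme's spindle-to-cytoplasm ratio with free GFP's.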